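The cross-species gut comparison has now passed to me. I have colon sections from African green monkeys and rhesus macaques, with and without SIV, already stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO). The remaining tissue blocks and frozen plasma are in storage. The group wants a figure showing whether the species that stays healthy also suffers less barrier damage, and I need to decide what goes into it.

A quick plot of raw staining would probably make healthy green monkeys look ill. Their colons normally contain more LPS and MPO-positive cells than those of healthy rhesus, on a par with some chronically infected rhesus. Yet their lining is unbroken and hardly any LPS appears in peripheral nodes. I would be counting uptake, retention and resident cells as though they were all leakage.

So my priority is the uninfected animals. Each species needs its own starting level in each tissue, and I will only trust a shift that stands out from the scatter between individuals. Chronically infected rhesus will show me that the assays can detect damage. For LPS-core and MPO, I will work out 100 × positive area / tissue area and average roughly 9–12 fields at 200× for each monkey.

That still won't tell me whether the epithelium is broken. For that I need claudin-3, with three or four stitched stretches traced at 100× and scored as 100 × damaged length / total length.

I also need to know whether anything escapes the gut. I will add polyclonal anti-E. coli, expecting it to be scant in green monkey colon however strong the LPS is. Then I will pull the axillary node blocks and stain them for both microbial markers. Finally, I will see whether plasma LPS, soluble CD14 and intestinal fatty acid-binding protein agree, using paired samples from the same animals wherever I have them.

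The figure will show change from baseline, epithelial damage and node staining. If colonic signal is high but steady, with continuous epithelium and clean nodes, I will call it contained. If it climbs, with breaks and positive nodes, I will call it barrier failure.

The healthy species difference is thinly documented, and diet, microbiota or batch could play a part. I will check whether our slides were stained together, and stain fresh sections if they weren't.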